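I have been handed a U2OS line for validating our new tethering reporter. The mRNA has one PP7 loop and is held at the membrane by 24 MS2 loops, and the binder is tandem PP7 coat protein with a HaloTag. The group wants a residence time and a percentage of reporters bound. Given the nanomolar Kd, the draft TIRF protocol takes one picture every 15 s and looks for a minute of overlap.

That Kd cannot set my clock. In cells I should expect stays of three or four seconds, followed by replacement, so the draft would miss most visits and reject working reporters.

For residence time, I will use 1 nM ligand and 0.3 s frames, fitting on-times with minimal gap bridging. A vanished spot on a visible RNA probably means departure, which I will check by varying laser power and weakening the loop.

For the percentage, I will use 100 nM ligand and 2 s frames, accepting any 8 s visit within 5 min. That cutoff stays out of my dwell fit.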